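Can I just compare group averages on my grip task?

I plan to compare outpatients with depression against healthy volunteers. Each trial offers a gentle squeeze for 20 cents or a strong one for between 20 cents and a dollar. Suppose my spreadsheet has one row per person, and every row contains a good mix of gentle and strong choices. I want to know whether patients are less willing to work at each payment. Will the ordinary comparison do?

Best answer: Yes, it will. Averages mislead on this task when one group has more people who pick the strong squeeze every time. In some samples, that is about three times as common among depressed patients, making them look keener to work for low pay. Labs disagree on this, so it is always worth counting such people and, if there are any, comparing groups with and without them.

Your rows already settle the matter. Everyone uses both options, so there is nobody to remove. Report a count of zero in each group and run your full-sample comparison.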